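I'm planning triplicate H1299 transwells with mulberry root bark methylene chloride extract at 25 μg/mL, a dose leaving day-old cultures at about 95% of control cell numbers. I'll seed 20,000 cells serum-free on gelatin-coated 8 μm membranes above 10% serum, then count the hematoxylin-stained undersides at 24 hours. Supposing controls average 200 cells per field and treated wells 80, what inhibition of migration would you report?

Let's start with what we count. Cells on the underside have attached, survived, crossed and possibly divided. The ratio is 80/200, or 0.40, and we want to know whether anything other than movement contributes much to it.

Division is the obvious candidate, since H1299 cells can roughly double in a day and growth would not cancel if the extract slowed it. But we need a 2.5-fold difference. Even a full doubling in controls against complete arrest in treated wells gives only about twofold, and our cells start without serum and spend only part of the day underneath. More directly, this dose leaves 95% of control numbers over the same period. Allowing for that gives 0.40/0.95, or about 0.42, which moves inhibition from 60% to roughly 58%.

We should also ask whether that 95% carries over to the insert. If it was measured on attached cells in serum, freshly seeded serum-free cells could see more unbound lipophilic extract and survive or attach less well. To explain our result, though, a nearly harmless dose would have to remove about 60% of the cells. They have gelatin to attach to and sit on a porous membrane directly above 10% serum, whose proteins diffuse upwards and can bind the extract. Some contribution is possible, but nothing here points to a loss that large. Looking at the upper surface before swabbing would readily reveal one.

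We would report about 60% inhibition of serum-directed migration at 25 μg/mL over 24 hours, calculated as (200 − 80)/200 against controls with matched vehicle, and give the 95% cell-number result alongside it. Slower proliferation cannot account for the effect, and no growth correction is needed. Because a thin gelatin coat supports adhesion without forming a substantial matrix barrier, migration is the right name for this readout.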